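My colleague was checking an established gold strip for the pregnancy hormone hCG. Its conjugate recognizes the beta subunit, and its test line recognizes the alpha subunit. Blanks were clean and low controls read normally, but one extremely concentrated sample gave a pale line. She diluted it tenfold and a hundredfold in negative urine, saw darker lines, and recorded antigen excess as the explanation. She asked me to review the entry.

Her reading is right. Excess detector becomes a suspect when both antibodies compete for the same or overlapping epitopes, because the conjugate can cover the sites needed for capture. Evidence for that varies between labs, so check such strips by titrating antibody loading and conjugate amount together.

Here the antibodies bind different subunits, leaving the capture site available. A concentrated sample that strengthens on dilution in the same matrix fits the classical hook effect. She should keep the formulation and report from a dilution within the working range.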